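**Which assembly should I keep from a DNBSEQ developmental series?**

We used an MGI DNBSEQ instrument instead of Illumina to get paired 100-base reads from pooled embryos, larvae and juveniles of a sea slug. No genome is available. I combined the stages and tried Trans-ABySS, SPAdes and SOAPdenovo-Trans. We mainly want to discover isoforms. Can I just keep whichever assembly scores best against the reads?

**Best answer:** These are still short-read de novo assemblies, and on your instrument too, "best" depends on the judge. RSEM-EVAL likes completeness enough to put up with many redundant or wrongly joined contigs, even with its size penalty. TransRate likes tidy, accurate contigs, including partial ones. You could easily get Trans-ABySS from one and SPAdes from the other.

Not every lab sees that split, and the pattern comes mostly from model species on defaults, so test it. Run both scorers with one read set and one length floor, say 200 bases.

Then break any deadlock with separate evidence. For intact transcripts, count complete BUSCOs and known proteins that a single contig almost fully covers. For redundancy, compare duplicated BUSCOs and TransRate's uncovered bases.

Since you want isoforms, put intact transcripts first and accept extra duplication, some of which will be real splicing. Be wary if it comes with many uncovered bases and no additional full-length genes. Check contigs hitting unrelated proteins for chimeras, and publish both scores with your reason for the choice.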